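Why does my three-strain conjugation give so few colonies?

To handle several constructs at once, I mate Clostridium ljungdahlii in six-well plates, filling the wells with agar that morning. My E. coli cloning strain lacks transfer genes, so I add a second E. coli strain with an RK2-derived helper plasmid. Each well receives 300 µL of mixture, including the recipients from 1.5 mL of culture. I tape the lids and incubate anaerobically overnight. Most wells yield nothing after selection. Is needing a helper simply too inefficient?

Keep the helper for now, and fix the moisture first. You are putting a lot of liquid on a small area of fresh agar and sealing it in. Wet matings transfer poorly, probably because suspended cells do not stay in contact. You also need far more recipients, since success runs at only a few per million.

1. Pour rich medium with 1.5% agar and no antibiotics. Ordinary Petri dishes give you more agar to absorb liquid. Leave them unsealed and upside down at 37 °C for one to two days, or age them for two weeks, then let them become anaerobic. A quick surface drying is unlikely to substitute for this.
2. For each construct, harvest about 40 mL of recipient at OD600 0.2–0.3, plus 40 mL of donor and 10 mL of helper at 0.2–0.5. In OD600 × mL, aim for 4.5–12, 2–20 and 5, respectively. These amounts are workable rather than optimised.
3. Give both E. coli strains a final wash in anaerobic medium and resuspend them together in about 100 µL. Loosen the recipient pellet in its leftover liquid and combine, staying as close to 100 µL as you can.
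4. Spread the mixture and incubate anaerobically for 12–20 hours at 37 °C, without tape or bags. It should dry completely.
5. Scrape into 2–3 mL of medium. Embed the cells in selective medium containing 1.5% low-melting agarose at about 37 °C, because new transconjugants can struggle on surfaces. Wait three to seven days.
6. Verify the plasmid by recovering it into E. coli and digesting it.

Support for drying is limited to one strain, and wells or spots that dry fully may also work. To tune your setup, divide one mixture over fresh and dried agar at two volumes, with equal cell numbers and three replicates, and compare transconjugants per recipient. If yields remain poor, check the replicon, favouring pCB102 over pIM13.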